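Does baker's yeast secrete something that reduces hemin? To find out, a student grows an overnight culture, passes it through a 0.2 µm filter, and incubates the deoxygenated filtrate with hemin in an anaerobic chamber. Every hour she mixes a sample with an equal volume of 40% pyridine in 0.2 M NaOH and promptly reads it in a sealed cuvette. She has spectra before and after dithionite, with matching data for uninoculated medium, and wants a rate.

**1. When does strong pyridine distort a measurement of heme reduction?**

Trouble arises when the 40% reagent contacts intact yeast. The ferrous reading then increases during processing, presumably because broken membranes let reductants out. Heme bound to a pellet is therefore washed off for 1–2 minutes with 10% pyridine in 0.2 M NaOH, and adjusted to 20% once the cells have been removed.

**2. Does this student need to change her preparation?**

No, she does not. Filtration removed the yeast before either hemin or pyridine was added, so there are no cells to damage and no pellet to strip. Her ordinary one-to-one mixture supplies the 20% pyridine needed for reading. A preliminary mild wash would accomplish nothing.

**3. How should she obtain the rate?**

She should use the spectra she has. For each hour, she divides the blanked, baseline-corrected absorbance at 557 nm by its value after dithionite and multiplies by 100. She then fits these percentages against time and subtracts the slope for uninoculated medium. The difference is the net reducing activity, in percentage points per hour.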